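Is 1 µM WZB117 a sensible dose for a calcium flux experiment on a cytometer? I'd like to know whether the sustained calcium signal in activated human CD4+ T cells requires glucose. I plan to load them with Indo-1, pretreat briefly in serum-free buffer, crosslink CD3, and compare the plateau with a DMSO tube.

A lower plateau wouldn't settle it. Under brief, serum-free conditions, that dose already reduces these cells' respiration, while glycolysis stops completely only at 100 µM. Results vary by lab, so check yours.

Run a dose series against DMSO on a metabolic flux analyzer, starting without glucose and then adding it. Look for a nontoxic dose that largely prevents glucose-driven acidification, with oxygen consumption matching DMSO beforehand and no lower afterwards. You may find none. In that case, try removing and restoring glucose in your calcium assay before claiming dependence.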